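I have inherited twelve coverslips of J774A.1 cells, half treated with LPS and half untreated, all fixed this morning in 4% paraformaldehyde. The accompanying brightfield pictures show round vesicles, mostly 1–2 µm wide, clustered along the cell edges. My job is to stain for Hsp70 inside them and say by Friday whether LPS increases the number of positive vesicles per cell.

The antibody has to cross a membrane, but my count depends on that membrane staying attached. Paraformaldehyde fixes lipids poorly, and my usual 0.1% Triton could leave handsome cells with their vesicles gone. Even 0.004% Triton with 0.01% SDS can dislodge them.

I'll combine 150 µL of 0.1% SDS, 60 µL of 0.1% Triton X-100 and 9.79 mL of PBS, giving 0.0015% and 0.0006%, respectively. The coverslips get 8 minutes in that at room temperature and one careful PBS wash. The serum block, antibodies and later rinses must all be detergent-free. I can't assume this exposes Hsp70, so I need isotype and no-detergent controls.

What will Friday's number mean? I'll score confocal stacks for vesicles over 0.5 µm without nuclear fragments, but perhaps half will have disappeared during staining. I must call the result a minimum. Before starting, I'll count vesicles per cell in brightfield, then repeat that afterward. The ratio of final to initial counts will show whether unequal retention could be masquerading as an LPS effect.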